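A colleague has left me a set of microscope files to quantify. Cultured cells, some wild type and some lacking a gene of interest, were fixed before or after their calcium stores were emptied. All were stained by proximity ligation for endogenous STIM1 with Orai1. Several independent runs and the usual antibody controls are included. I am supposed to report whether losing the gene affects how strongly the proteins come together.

Each spot is amplified DNA, made where two antibody probes sat close enough to allow ligation. When such sites are scattered, counting works well. Store depletion, though, packs STIM1 and Orai1 into small junctions, where neighbouring products might blur together. That mechanism hasn't been tested, but spots can certainly grow while the count stays level. Other labs do get more spots, so I can't assume either outcome here.

I'll therefore extract number, area and integrated intensity together. Using independent cell outlines and background-subtracted images, I'll apply a common threshold within each run, set from the single-antibody controls. Analyze Particles gets a noise cutoff, with no splitting, shape filter or tight size cap. Dividing each cell's positive area by its count gives mean spot size.

The wild-type files come first. The measure that most reliably tells emptied stores from full ones will be my endpoint, fixed before I see the knockout. Then I can compare responses between genotypes, try nearby thresholds, and ask my colleague about amplification times and calcium entry data.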